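Timing the loss of fluorescent cargo from the Golgi is supposed to show whether a sorting protein helps export it. I've been reading how this fails. With sorting disabled, cargo drains away through tubules pulled along microtubules, so the compartment may empty on schedule. Disrupting the microtubules exposes the defect.

What I take from this is that a normal total can conceal a completely different route.

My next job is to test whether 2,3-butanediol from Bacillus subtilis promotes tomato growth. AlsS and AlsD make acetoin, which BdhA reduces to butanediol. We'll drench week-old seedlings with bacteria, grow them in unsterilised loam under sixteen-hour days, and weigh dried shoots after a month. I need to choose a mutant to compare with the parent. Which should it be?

Shoot weight is another total, and could hold steady if material flowed around my block. Deleting alsS would resemble disabling the sorter, with acetoin from neighbouring microbes providing the way around. BdhA could keep making butanediol, and I'd wrongly decide that it does nothing for growth. I only suspect this, since I don't know how much acetoin the loam offers.

Still, an early deletion can't establish absence in soil, whatever a flask shows. Unlike the microscopists, I can target a step that both routes use. I'll make separate in-frame alsS and bdhA deletions and compare both with the parent in loam, checking colonisation. I'll also culture all three with and without a noninhibitory dose of acetoin, include cell-free controls, and measure butanediol, watching for residual conversion without BdhA. If only the bdhA deletion weakens growth promotion and impairs conversion of added acetoin, I'll provisionally credit butanediol made from outside precursor, then test that by complementation.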